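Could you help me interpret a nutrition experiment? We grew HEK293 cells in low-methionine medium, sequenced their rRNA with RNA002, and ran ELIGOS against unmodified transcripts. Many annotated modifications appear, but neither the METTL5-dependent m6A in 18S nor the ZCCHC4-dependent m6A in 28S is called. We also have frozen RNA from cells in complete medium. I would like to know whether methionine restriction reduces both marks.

Sequence the complete-medium RNA first, using the same chemistry, basecaller and analysis. Each absence is informative only if that exact site is visible in normally fed cells.

Assess your two sites separately. In E. coli, this workflow usually detects 23S m6A2030 while missing m6A1618, so shared chemistry does not guarantee shared detectability. Findings vary even among labs, and you need your own calibration for human rRNA.

1. Begin at an odds ratio of 2.5 or more and an adjusted P of 0.00001 or less, tuning on known sites in the fed cells.
2. Search roughly five bases each way, noting other modifications that could contribute signal.
3. Label a site undetermined if it is poorly covered or also uncalled in fed cells.
4. For a well-covered site called only in fed cells, examine the restricted cells' error rate. A transcript-like rate supports loss, an intermediate one suggests reduction, and an unchanged one points to the cutoff.
5. Test candidates and undetermined sites by SELECT or oligonucleotide mass spectrometry, and check expression of the corresponding enzyme.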